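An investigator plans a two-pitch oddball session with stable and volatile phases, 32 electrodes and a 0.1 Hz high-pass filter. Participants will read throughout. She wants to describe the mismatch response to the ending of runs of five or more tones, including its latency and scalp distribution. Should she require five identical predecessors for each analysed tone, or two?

Model answer. The stricter criterion sacrifices observations. That is wasteful when the excluded ones bear on the same question, because losing them adds noise that can hide a small effect. It is why two predecessors are preferable for testing whether mismatch differs between phases in lightly filtered EEG.

Here, however, long runs are themselves the subject. A change after two, three or four tones is not an example of the event she wants to describe, and including it would change what the average means.

She should use the conventional five. Deviants are pitch changes after at least five identical tones, and standards are repetitions with the same minimum history.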